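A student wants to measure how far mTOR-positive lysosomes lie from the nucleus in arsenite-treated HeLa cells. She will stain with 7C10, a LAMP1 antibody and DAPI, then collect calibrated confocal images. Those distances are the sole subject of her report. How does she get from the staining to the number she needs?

Use 7C10 with LAMP1 as planned. A second antibody matters when asking where mTOR goes overall, because in arsenite-stressed HeLa cells another antibody stains granules that 7C10 misses. Her distances, however, come entirely from the late endosomal and lysosomal pool, which 7C10 shows.

Each double-positive spot supplies a center, and DAPI supplies the nuclear outline. Distance is therefore the number of pixels from that center to the nearest nuclear edge, multiplied by pixel size. She should summarize per cell and report the positions of 7C10-positive lysosomes.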